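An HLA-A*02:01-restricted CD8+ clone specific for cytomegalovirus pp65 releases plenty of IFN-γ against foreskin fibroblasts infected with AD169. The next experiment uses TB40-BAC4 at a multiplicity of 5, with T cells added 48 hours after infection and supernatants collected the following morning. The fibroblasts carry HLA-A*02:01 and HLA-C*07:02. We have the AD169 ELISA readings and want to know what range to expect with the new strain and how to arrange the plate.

Start with what produces a reading. IFN-γ release requires enough peptide-HLA complexes to trigger the clone, and their number depends on antigen supply and on viral interference with HLA.

AD169 delivers unusually abundant pp65, which is presented before evasion takes hold. That probably explains why the epitope seems resistant to US11. TB40-BAC4 lacks US2, US3 and US6, but supplies less pp65, so US11 alone appears able to hold presentation below the triggering threshold. Scaling down the AD169 reading ignores that threshold. With T cells first added at 48 hours, release can be at background, even after IFN-γ pretreatment.

The design follows from this.

1. Because the signal may be absent, assay test supernatants undiluted. Dilute only positive controls.
2. Because a blank needs reference points, include uninfected, peptide-loaded and AD169-infected cells from the same line.
3. Because HLA-C*07:02 largely resists US11, test the same infected cells with an IE-1 clone restricted by it. Strengthen this control with 300 U/mL IFN-γ for 72 hours before infection, washing before co-culture.
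4. Because clones differ in output, calculate (infected − uninfected) / (peptide-loaded − uninfected) for each.

A pp65 value near zero, with working peptide and HLA-C controls, indicates poor presentation of that epitope. If both clones respond only to peptide, check infection by IE-1 staining. Assigning the loss to US11 requires a matched virus lacking it.

This mechanism is inferred from narrow evidence, and laboratories report mixed results. Clinical-like strains can elicit pp65 responses in other designs, including continuous co-culture with engineered T cells added at infection. Check your own system with one virus stock, varying timing, dose and effectors separately, without assuming that earlier addition will restore the signal.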